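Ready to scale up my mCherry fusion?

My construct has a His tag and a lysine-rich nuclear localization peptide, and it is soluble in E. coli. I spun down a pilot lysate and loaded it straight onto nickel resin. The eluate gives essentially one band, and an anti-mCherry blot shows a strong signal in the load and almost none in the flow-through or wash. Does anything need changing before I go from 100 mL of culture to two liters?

Best answer: Keep your procedure. Fusions with positively charged peptides sometimes slip past nickel despite being soluble, leaving target in the flow-through and a dirty eluate. That is when an overnight treatment of the crude lysate with 0.2% sarkosyl is worth trying. Your blot shows nearly complete capture and your eluate is clean, so it would only add time and a detergent to remove. Scale the resin and buffers about twentyfold, clarify, load promptly, wash and elute with imidazole as before. Save each fraction to confirm that the larger column behaves similarly.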